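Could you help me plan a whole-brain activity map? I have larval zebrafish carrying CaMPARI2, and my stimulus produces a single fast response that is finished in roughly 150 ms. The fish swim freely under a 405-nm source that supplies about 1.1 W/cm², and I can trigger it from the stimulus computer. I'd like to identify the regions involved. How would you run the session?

Set the trigger to wait 750 ms after each stimulus, then illuminate for 250 ms. That will feel late, since your fish will have finished responding long before. However, the most useful onsets generally lie around 500-750 ms, whereas flashing at 250 ms costs both contrast and agreement between animals. The likely, though unproven, reason is that calcium must accumulate and the sensor must change state.

Reports from different groups don't fully agree, so make your first session a timing test. Pick your benchmark regions, run about ten larvae at each of 250, 500, 750 and 1,000 ms, and retain the delay with high, steady enrichment.

For the main experiment, repeat the pairing about 100 times at 45-s intervals, which takes around 75 minutes. Treat controls identically, except that their light should switch off just as the stimulus arrives. Film both groups to make sure they respond equally often.

Finally, align the brains to an atlas, take each region's red/green ratio as R, and calculate log2(R / median control R) per fish. If your benchmarks look poor, return to the timing first.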